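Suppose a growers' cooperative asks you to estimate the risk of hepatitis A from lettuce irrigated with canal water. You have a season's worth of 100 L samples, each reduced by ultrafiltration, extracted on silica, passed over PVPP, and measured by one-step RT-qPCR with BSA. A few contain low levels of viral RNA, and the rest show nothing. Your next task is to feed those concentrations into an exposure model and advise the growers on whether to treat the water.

Each of these numbers begins with a filter that collects humic matter along with viruses. Some survives cleanup and suppresses the reaction, often despite BSA, so your risk estimate could be far too low. Before modeling, remeasure with T4 gene 32 protein at a final 25 ng/µL, keeping non-acetylated BSA at 400 ng/µL. Where BSA buys a cycle at best, this protein may buy five or more, probably by assisting reverse transcription. Support is slim and varies between laboratories, so test both mixes on extracts and clean water spiked with your target RNA.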